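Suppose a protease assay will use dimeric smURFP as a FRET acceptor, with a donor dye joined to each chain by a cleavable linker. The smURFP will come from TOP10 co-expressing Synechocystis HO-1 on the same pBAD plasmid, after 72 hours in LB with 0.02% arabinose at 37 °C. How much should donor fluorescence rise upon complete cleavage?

Let f be the fraction of chains carrying biliverdin and E their transfer efficiency. Ignoring transfer across the dimer, donor emission starts at 1 − fE of its unquenched value, so cleavage multiplies it by 1/(1 − fE). Assuming f = 1 overpredicts the response, since strong induction can give about 0.2. Using 0.002% arabinose can give about 0.9, a tentative figure. Therefore compare yield and A642/A280, which tracks f, in small preparations at both doses. Adopt the lower if loading improves at acceptable yield, and measure f by intact-protein LC-MS.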